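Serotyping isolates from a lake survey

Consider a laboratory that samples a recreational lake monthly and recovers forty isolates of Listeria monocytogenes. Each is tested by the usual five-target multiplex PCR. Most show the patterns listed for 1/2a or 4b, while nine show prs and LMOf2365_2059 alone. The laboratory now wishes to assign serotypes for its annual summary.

The conventional key reads the nine as 1/2b, 3b or 7. Although reliable for most common clones, it misreads two groups found in surface water. Serotype 4b strains of ST782 have no LMOf2365_1900, and certain 1/2a strains carry LMOf2365_2059 but have lost lmo0737. Accepting the key thus risks overstating 1/2b at the expense of both. Controls and replicates offer no protection, since the amplification itself is correct.

Record the nine as provisional and sequence them. Use core-genome multilocus sequence typing (MLST) to place each among references of established serotype, disregarding the software's PCR-serogroup field, which searches for the same markers. Placement in lineage II excludes true 1/2b. Placement in lineage I requires identification of the clone, because both 1/2b and ST782 belong there. Serology with complete O and H panels is an equally acceptable route. Where results conflict, either method takes precedence over the bands.

If neither is affordable, seven-locus MLST provides a useful screen. Any isolate left unverified should appear in the summary as "PCR profile IIb, serotype unconfirmed."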